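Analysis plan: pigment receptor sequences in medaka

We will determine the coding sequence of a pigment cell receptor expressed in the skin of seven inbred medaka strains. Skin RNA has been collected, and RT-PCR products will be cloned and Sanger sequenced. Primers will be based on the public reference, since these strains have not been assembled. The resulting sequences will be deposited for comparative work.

Every strain will be amplified from the outset with two non-overlapping 5′ UTR primers, each paired separately with one 3′ UTR primer. Inbreeding does not exclude duplicated first exons, whose differing UTRs can make the majority clone depend on the primer. We will score about twelve clones per reaction without pooling counts. A single sequence will be accepted only if both reactions support it and no alternative recurs, excluding splice variants. Otherwise, we will sequence the genomic locus and upstream region, assign transcripts to copies or alleles, and deposit every confirmed form.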